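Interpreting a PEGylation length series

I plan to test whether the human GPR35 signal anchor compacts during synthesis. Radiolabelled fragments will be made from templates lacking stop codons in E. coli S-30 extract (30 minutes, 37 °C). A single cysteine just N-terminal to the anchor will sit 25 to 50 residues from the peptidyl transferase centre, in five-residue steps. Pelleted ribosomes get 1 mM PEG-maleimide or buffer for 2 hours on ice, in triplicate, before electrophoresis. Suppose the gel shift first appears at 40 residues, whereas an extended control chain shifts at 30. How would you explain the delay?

PEG-maleimide reacts only once the cysteine nears the outside of the roughly 100 Å tunnel. An extended chain covers about 3.4 Å per residue, consistent with exposure at 30 residues. A helix covers only 1.5 Å, so needing ten extra residues implies roughly 18 helical residues, though five-residue steps make that estimate coarse.

Could the bacterial ribosome be responsible? The control crosses the same tunnel, and tunnel dimensions are broadly conserved, so a human ribosome is more likely to shift the onset slightly than abolish compaction of a hydrophobic, helix-prone segment. The delay is best explained by the signal anchor compacting inside the tunnel, probably as an α-helix.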